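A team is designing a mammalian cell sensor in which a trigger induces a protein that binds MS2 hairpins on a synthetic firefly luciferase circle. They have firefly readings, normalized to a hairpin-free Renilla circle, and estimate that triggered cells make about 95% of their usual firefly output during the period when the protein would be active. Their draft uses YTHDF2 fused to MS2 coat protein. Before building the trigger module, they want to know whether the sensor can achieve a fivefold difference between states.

Each luciferase signal is proportional to RNA delivered times output per RNA. Dividing firefly by Renilla cancels shared delivery. Dividing again by the ratio with a neutral fusion gives the remaining output:

r = (firefly/Renilla with effector) / (firefly/Renilla with Flag-tagged coat protein).

If a fraction f of output is exposed to repression, the triggered signal is (1 − f) + fr. Contrast is its reciprocal. With f = 0.95, fivefold contrast requires r below about 0.16.

Effector choice therefore decides feasibility. YTHDF2, with r around 0.6, gives less than twofold. Tethered CNOT7 or DCP1A, with r around 0.1, gives about sevenfold. Excluding them because circles lack tails and caps would make a workable sensor look impossible. Catalytic substrate does not predict r, as inactive CNOT7 also represses.

The team should build both fusions and measure r at 48 hours, using effector mRNA, target and reference at 6:1:1, and confirming hairpin dependence and steady Renilla. The planning values rest on thin evidence from different circle formats, so r must also be measured at the effector level the trigger actually supplies.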